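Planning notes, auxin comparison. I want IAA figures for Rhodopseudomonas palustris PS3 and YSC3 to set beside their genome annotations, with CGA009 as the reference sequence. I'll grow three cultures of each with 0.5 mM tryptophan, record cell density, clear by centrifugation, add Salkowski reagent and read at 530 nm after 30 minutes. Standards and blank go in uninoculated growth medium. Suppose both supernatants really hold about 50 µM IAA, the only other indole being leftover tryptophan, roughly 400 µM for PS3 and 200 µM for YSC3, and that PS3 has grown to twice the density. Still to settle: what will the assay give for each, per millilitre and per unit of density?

Let's start with what makes the colour. Salkowski reagent uses ferric iron in strong acid to turn IAA pink, and it works best on a clear solution without other reactive indoles. Our 50 µM is about 8.8 µg/mL, comfortably within the usual range, and we've stipulated away troublesome compounds such as indolepyruvate and indoleacetamide.

That leaves tryptophan, at eight times the IAA concentration in PS3 and four times in YSC3. It would need to give several percent of IAA's response per mole to distort the comparison seriously, but it reacts only weakly at 530 nm. Our blank also contains it, at 500 µM if we use the complete medium, so what matters is the shortfall of 100 µM for PS3 and 300 µM for YSC3. Taking a rough response of 1%, we would read 49 and 47 µM. That is a slight underestimate, and too small to change the interpretation.

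Next we ask whether this organism gives us the clear sample the method assumes. R. palustris can be strongly red, and its carotenoids absorb near 530 nm. However, those pigments sit in cell membranes and leave with the pellet, so properly cleared supernatants should contribute little. We can confirm that with supernatant plus acid lacking the iron, while the standards made in medium take care of the medium's own effects.

So we expect both strains to read close to 50 µM, or roughly 9 µg per millilitre. Since PS3 has twice the density, its figure per unit of density will be about half that of YSC3. If the optical densities were 2 and 1, for example, we would report about 4.4 and 8.8 µg/mL per OD unit. Those figures can go beside the annotations as IAA accumulated under these conditions.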